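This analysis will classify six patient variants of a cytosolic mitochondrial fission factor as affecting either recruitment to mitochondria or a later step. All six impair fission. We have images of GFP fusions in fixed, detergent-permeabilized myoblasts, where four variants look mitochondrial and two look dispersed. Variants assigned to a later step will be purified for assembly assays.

We will measure mitochondrial share in live cells before classifying any variant. Processing can hide poor recruitment by extracting cytosolic protein, or erase real recruitment, so the dispersed variants validate nothing. Using near-endogenous expression, unsaturated images and an independent mitochondrial marker for masking, we will divide background-subtracted mitochondrial GFP by whole-cell GFP in 20–30 cells per construct. Only variants with shares near wild type will advance to assembly assays. Because evidence for these artifacts is mixed, we will also compare each variant live and fixed.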